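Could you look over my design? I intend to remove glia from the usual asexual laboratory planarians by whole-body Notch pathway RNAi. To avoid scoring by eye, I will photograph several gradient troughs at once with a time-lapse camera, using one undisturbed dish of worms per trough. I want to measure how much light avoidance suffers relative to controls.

Photograph each batch twice, before and after 20 minutes of shaking under direct light, keeping the water from warming. Rested knockdowns look almost normal, so your single run would miss most of the defect. After shaking they lag or never reach the dark, whereas controls cope. Compare the change per dish between treatments, counting worms that never arrive.

I favor missing glia as the cause, but would shift toward Notch effects in other tissues if equally thorough glial removal by an unrelated route left challenged worms unimpaired. Add the second run.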